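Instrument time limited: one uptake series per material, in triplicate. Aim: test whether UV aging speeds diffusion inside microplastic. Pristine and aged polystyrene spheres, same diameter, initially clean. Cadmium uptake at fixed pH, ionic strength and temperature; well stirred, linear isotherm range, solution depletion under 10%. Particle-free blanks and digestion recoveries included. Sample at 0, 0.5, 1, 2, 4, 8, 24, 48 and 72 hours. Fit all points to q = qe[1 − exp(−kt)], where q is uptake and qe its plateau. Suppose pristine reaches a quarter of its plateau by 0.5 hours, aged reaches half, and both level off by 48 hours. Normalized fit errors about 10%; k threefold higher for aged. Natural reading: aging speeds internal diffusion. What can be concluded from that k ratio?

Faster internal diffusion would give earlier uptake and a larger fitted k. The issue is whether k could also rise with diffusion unchanged.

Equal diameters remove nominal path length as a cause, stirring limits film resistance, and low depletion keeps the driving concentration nearly constant. Blanks and recoveries cover wall losses and analytical bias. However, digestion counts cadmium on the surface together with any inside, and UV aging typically creates oxygen-containing surface groups that can bind cadmium within minutes.

Let a fraction f bind before the first nonzero sample, with the remainder entering at a slow rate s. Then q/qe = f + (1 − f)[1 − exp(−st)]. For illustration, take s = 0.1 per hour for both materials, with f = 0.21 for pristine and 0.47 for aged spheres. Uptake at 0.5 hours is then 25% and 50%, and both curves exceed 99% by 48 hours. The stated uptake pattern is reproduced with identical slow kinetics.

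A single exponential forced through zero can accommodate the larger initial jump only by raising k. The first points alone imply about 0.58 and 1.39 per hour, already a ratio of 2.4. Fit errors of 10% do not exclude this explanation, since they can conceal systematic misfit, and triplicates would simply repeat it.

The samples from 1 to 24 hours can help without further instrument time. A larger surface fraction alone predicts parallel tails in ln(1 − q/qe) against time, whereas faster diffusion predicts a steeper aged tail. Even that would require evidence of penetration, because hydrated cadmium is not expected to enter glassy polystyrene readily.

The same series should therefore be fitted with a separate fast fraction and slow rate for each material, with uncertainties. The threefold k ratio shows that aged spheres approach their plateau sooner initially, but it does not establish faster internal diffusion.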